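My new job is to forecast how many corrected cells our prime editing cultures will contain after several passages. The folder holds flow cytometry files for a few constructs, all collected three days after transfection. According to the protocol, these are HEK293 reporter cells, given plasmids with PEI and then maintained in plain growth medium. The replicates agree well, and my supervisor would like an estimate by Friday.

PEI with no selection afterward is what catches my eye. Those percentages are likely to sink, however harmless the correction, because heavily dosed cells probably lag or die. The evidence is slim, so Friday's estimate stays provisional until readings taken every three days flatten. I will also combine sorted, fully recovered positives and negatives equally; an unchanged balance over twelve days would point toward delivery. My remedies are a less toxic reagent, then a selectable integrated editor driven by CAG in place of CMV. If that edits badly, I will check its expression before touching the guide.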